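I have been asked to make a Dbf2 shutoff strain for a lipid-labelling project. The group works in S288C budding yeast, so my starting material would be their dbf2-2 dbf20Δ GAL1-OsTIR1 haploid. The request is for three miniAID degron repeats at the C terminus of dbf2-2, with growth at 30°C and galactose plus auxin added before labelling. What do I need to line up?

In W303 dbf20Δ yeast, this fusion kills without induction, and CDC14-TAB6-1 rescues it by loosening Cdc14's nucleolar anchoring. I can't assume S288C matches, but if it does, direct tagging will fail.

I'll tag one copy in a dbf2-2/dbf2-2 dbf20Δ/dbf20Δ diploid heterozygous for CDC14-TAB6-1, dissect on glucose at 25°C, and genotype spores, comparing with untagged siblings. If tagged spores thrive without rescue, also uninduced at 30°C, I'll omit it. If they need it, every control gets it, and I'll confirm shutoff and depletion. If neither class lives, I'll change depletion method.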